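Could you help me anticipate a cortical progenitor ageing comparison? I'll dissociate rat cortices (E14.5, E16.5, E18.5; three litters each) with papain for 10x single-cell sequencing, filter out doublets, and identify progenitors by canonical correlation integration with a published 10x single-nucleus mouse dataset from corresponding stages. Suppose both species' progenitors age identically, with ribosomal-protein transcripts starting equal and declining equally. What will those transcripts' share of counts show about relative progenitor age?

Your rat libraries will come from whole cells, whereas the mouse libraries come from nuclei. Ribosomal-protein mRNAs are abundant, long-lived and mostly cytoplasmic, so isolating nuclei discards most of them. As a rough guide, they often make up 10 to 30 percent of counts in whole progenitors and a few percent or less in nuclei. That gap is likely to exceed the decline over four embryonic days.

Canonical correlation integration can match progenitors across the datasets, but it leaves the underlying counts unchanged, and doublet filtering won't help. Because species and preparation coincide completely, you cannot separate them statistically. Each dataset may still show its own decline, although the slopes need not match. For a direct comparison, use rat nuclei or whole-cell mouse data.

The ribosomal-protein share will therefore be much higher in rat at every stage, making rat progenitors look younger even though both species age identically. That difference would reflect cells versus nuclei and would tell you nothing about relative age.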